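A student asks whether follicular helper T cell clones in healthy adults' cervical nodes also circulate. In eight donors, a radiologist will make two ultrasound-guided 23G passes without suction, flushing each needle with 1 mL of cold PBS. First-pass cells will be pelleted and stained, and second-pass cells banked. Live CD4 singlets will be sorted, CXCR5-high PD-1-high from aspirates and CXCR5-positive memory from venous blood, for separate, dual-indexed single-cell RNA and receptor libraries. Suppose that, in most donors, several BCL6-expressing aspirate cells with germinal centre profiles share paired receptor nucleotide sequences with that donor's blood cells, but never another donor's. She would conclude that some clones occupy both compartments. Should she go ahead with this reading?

The most obvious way to get false sharing is for the needle to collect blood. Even without suction, some will enter, and pelleting keeps those cells with the node cells. A circulating cell that passed the CXCR5-high PD-1-high gate could then match the venous sample, so she would really be comparing blood with blood. The absence of matches between donors would not expose this, because the contaminating blood is the donor's own.

That explanation has to account for the particular cells that match, however. They express BCL6 and have germinal centre profiles, whereas circulating follicular helper cells, even recently activated ones, generally have little BCL6 and lack that programme. Sitting in cold PBS would not plausibly induce it. Blood carryover could inflate an overall overlap figure, but it is very unlikely to supply these cells.

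Could a blood cell's receptor have been assigned to a germinal centre transcriptome? Two cells can share a droplet despite singlet sorting, and ambient RNA can contribute a stray chain. Those accidents tend to leave extra chains or mixed profiles, though, and would have to deliver complete pairs from clones also captured in the venous sample, several times in most donors. That seems remote. Separate, dual-indexed libraries make read misassignment unlikely, and it should also produce matches between donors sequenced together. Independent recombination is a similarly poor explanation for repeated identity in both chains at the nucleotide level.

Shared receptors establish common ancestry without showing the direction of travel, or that germinal centre cells themselves leave the node. A single pass also samples too little to establish how common sharing is. Her claim depends on none of these points.

I would go ahead with the reading as planned. Given those results, I am fairly confident that some clones occupy both compartments, and the risk that sampling created the overlap is low.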